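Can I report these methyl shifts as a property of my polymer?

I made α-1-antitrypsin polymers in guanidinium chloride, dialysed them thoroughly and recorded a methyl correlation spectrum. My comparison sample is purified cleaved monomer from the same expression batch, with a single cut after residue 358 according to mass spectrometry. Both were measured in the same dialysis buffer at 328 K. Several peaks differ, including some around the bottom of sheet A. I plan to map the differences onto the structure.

Methyl peaks move when the packing around a side chain changes, so a difference map records anything that distinguishes two samples, including how the reference was cut. That causes trouble when the monomer comes from Glu-C digestion. Cleavage at P5–P4 leaves four residues missing from the inserted strand, which displaces peaks at the bottom of sheet A and makes the polymer seem responsible.

Your cut follows residue 358, which is P1. The reference therefore already has the complete strand, and you have no reason to make another.

Go ahead with your map. For each confidently matched peak, calculate Δδ = √[ΔδH² + (ΔδC/4)²], and colour the structure wherever the value clearly exceeds your uncertainty in peak position. You can report these as differences between your polymer and the fully inserted monomer. Polymers formed in denaturant need not resemble those formed by heating, so state how yours were made. The shifts describe the subunit's conformation and give only indirect information about how subunits are joined.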